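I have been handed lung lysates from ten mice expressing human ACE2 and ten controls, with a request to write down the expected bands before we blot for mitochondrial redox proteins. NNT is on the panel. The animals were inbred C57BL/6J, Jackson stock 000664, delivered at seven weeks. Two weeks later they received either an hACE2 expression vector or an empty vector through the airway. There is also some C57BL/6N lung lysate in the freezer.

The human ACE2 was delivered by vector to adult inbred mice, so there is no transgenic founder in their ancestry. That decides how far I can rely on the strain name.

I would be wary if these were K18-hACE2 animals. That line was founded on C57BL/6J × SJL/J and can carry intact Nnt even when described as C57BL/6J, so I would want individual genotypes before predicting a band. Here no cross took place that could have brought in another strain's allele. These mice are the inbred strain itself, which is homozygous for the deletion, and an ACE2 vector does not restore the missing exons.

I will therefore make the ordinary prediction of no full-length NNT in either group, with no extra genotyping. C57BL/6N has intact Nnt, so the freezer lysate can go in one lane to show that the antibody works. I will load equal protein, include a mitochondrial loading control, record the background as C57BL/6J and run the panel as planned.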